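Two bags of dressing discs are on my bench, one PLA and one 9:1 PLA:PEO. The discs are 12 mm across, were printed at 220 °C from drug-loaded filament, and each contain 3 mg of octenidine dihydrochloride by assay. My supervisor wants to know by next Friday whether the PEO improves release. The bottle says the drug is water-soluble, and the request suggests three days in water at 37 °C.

That label describes the salt before printing. At 220 °C it can become poorly water-soluble yet stay active, so water might show almost no release from either bag and hide a large PEO effect.

I'll start with 2 wt% Tween 20 and measure the solubility in it, at 37 °C, of powder heated to mimic extrusion and printing. Sink conditions require capacity for three times the load, so my minimum volume is 9 mg divided by that solubility. With little evidence to lean on, I'll keep water vials for comparison.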